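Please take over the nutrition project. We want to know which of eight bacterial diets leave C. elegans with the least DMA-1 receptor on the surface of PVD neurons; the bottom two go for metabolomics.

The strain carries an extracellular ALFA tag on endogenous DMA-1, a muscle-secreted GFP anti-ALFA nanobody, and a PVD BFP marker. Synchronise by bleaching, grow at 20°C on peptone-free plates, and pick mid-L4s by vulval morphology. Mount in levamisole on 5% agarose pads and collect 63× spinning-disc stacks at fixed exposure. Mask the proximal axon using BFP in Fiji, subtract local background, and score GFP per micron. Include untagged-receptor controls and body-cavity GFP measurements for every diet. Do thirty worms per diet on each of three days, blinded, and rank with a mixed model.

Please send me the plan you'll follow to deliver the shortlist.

Before ranking diets, I need to work out where the GFP I would count actually sits. The nanobody leaves muscle, crosses the body cavity and binds exposed ALFA tags. Diet could alter its supply, but the body-cavity measurements address that. Untagged controls cover nonspecific uptake and autofluorescence, while vulval staging handles differences in growth rate.

Binding at the surface does not keep the label there, however. When DMA-1 is endocytosed, the tightly bound nanobody should travel with it, and GFP can keep fluorescing until its compartment becomes sufficiently acidic or degrades it. PVD processes are too thin for a spinning disc to separate the membrane reliably from vesicles inside. GFP per micron therefore combines current surface receptor with previously internalised receptor. Neither control reveals this, because the uptake depends on the tag and can occur with normal nanobody levels.

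The chosen region makes that especially serious. DMA-1 works in the dendrites and is normally kept scarce on the axonal surface, with endocytosis removing receptor that strays into the proximal axon. Much of the signal there could therefore represent receptor already cleared. A diet that speeds removal might brighten the axon while lowering surface levels, and one that slows removal might look dim. Excluding bright puncta would help only partly, since small vesicles look diffuse and surface clusters look punctate.

I am fairly confident that the present score risks sending the wrong two diets for metabolomics, so I will make two changes. First, I will use BFP to mask a consistent region of the dendritic branches, scoring signal per micron there. Second, I will replace the nanobody's GFP with superecliptic pHluorin, which is largely dark in acidic endosomes, accepting it as a surface readout once a brief, membrane-impermeant acid challenge in opened worms quenches the dendritic signal. I will keep the remaining culture, controls and analysis as written, and shortlist the two diets with the lowest dendritic surface signal.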